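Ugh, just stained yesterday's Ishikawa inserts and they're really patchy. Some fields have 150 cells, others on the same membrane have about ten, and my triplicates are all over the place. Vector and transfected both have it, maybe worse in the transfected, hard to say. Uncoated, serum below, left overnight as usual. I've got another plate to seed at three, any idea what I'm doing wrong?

My bet is clumpy seeding, since Ishikawa cells stick together readily. For three o'clock, trypsinize fully, pipette well, pass through a 40 µm strainer, and confirm single cells before counting. Remix before every insert, add 200 µL for the 24-well size, and leave the plate level for 15 minutes without swirling.

Next likeliest are bubbles under the membrane, so lower inserts at an angle and look underneath. Incomplete swabbing also does this, so use two damp swabs, including the rim.

Check yesterday's membranes at low power first. Tight islands suggest clumps, round blanks suggest bubbles, and patches that disappear on reswabbing were on top. If reswabbing fixes it, recount them. If today's are still patchy, count whole membranes. Single cells can also reclump when crowded, so if the tops look lumpy before swabbing, next try 20,000 per insert alongside your usual density, fixing both earlier.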